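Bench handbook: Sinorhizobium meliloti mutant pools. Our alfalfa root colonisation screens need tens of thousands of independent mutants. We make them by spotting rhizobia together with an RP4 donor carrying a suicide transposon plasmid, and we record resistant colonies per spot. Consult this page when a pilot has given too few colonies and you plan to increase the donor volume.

1. Clone trbK into the transposon with rhizobial expression signals first. Standard vectors provide no entry exclusion, so surplus donors can kill recipients through repeated mating. TrbK made from the incoming DNA limits this.
2. Run old and new vectors at 1:1, 10:1 and your proposed ratio, because protection needs confirming in this species.
3. Counterselect donors and compare viable rhizobia with a donor-free spot, since mutant plates alone cannot reveal deaths.
4. Adopt whichever condition gives the most mutants per spot, as that number limits pool size.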